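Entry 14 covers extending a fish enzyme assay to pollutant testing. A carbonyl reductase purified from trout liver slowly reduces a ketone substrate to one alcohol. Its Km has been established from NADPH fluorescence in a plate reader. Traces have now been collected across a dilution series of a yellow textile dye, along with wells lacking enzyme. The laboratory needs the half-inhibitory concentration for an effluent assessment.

**Check first.** Overlay the high-dose traces on their enzyme-free partners. Keep the optical assay only if the reactions are clearly steeper. An established Km does not guarantee this.

**Understand the cause.** The dye dims NADPH while inhibition flattens an already shallow trace. Background loss can then exceed the loss in complete wells, and corrected activities scatter below zero and above 100%. Dye-matched NADPH standards merely rescale these values and cannot make a negative rate positive.

**Change the readout.** Quantify the alcohol, which is essentially absent without turnover.

1. Incubate triplicates with substrate just under Km, including solvent controls and dye-containing blanks.
2. Add cold acetonitrile at a fixed time while formation is still linear.
3. Add internal standard, remove protein, and measure by chromatography with mass spectrometry against authentic alcohol.
4. Confirm product-free blanks, then fit percentage of control to 100/[1 + ([dye]/IC50)^h], where h describes steepness.

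**Verify locally.** This guidance rests on limited evidence from a human enzyme. Take both measurements from one set of wells to see whether it applies.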